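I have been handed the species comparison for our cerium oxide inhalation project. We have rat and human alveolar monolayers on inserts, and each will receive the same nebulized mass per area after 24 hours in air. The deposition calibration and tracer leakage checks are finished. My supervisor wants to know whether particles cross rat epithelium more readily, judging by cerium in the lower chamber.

What will the particles actually land in? Each culture makes its own fluid covering, and I have no reason to assume these match. Triple the total depth means a third of the concentration and farther to travel. I could mistake that delay for a species difference in transport.

So I need roughly ten spare inserts per species, with no tracer solution added. When exposure is due, I will collect their fluid unrinsed and calculate depth (µm) as 10 × volume (µL) / area (cm²). Alveolar films may be under 10 µm, too thin to pipette, so I should book the confocal. After adding the nebulized liquid's depth, I can estimate concentration (µg/mL) as 10 × dose (ng/cm²) / total depth (µm).

Basal cerium alone cannot show where particles are waiting. I will also assay two apical washes and, separately, the cells, both early and the next day. Prolonged retention in deeper fluid followed by catching up would make me suspicious. That explanation remains unproven, so I would then match depths, confirm the barriers still hold and repeat.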